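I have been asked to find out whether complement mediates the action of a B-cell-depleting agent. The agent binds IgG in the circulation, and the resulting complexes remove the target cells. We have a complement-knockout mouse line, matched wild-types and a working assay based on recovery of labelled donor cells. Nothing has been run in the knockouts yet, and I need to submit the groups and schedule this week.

The natural first move is to dose both strains and read any shortfall in the knockout as complement's share. But that assumes they build the same complexes. A mouse that has lacked an immune gene all its life may have different antibodies, and poor complexes could produce the whole shortfall. I cannot fix this by matching total IgG, because one subclass may support full depletion while the same amount of another supports almost none. I need to put the same IgG into both strains.

1. I will request eight groups, covering both genotypes, agent or vehicle, and supplementation or none. If numbers are cut, I will protect the supplemented four.
2. I will take baseline serum for total IgG and subclasses.
3. All supplemented mice, vehicle groups too, will get a single lot of polyclonal human IgG, at 1 mg intraperitoneally, 24 hours before transfer. I will not use monoclonals, since challenge can then be fatal.
4. I will transfer one pool of labelled cells, preferably with identifiable targets and non-targets, and challenge after four hours.
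5. I will collect cells and check serum IgG at 72 hours. This schedule suits protein A, so I must confirm that our agent binds human IgG and has finished acting by then.
6. I will calculate 1 − (treated target recovery / mean vehicle recovery), using vehicle mice of the same genotype and IgG condition. I will give the genotype gap with its confidence interval and make sure the supplement itself depletes nothing.

Should a gap outlast supplementation, a direct role for complement gains credibility. Should it disappear, my wording will be "not required under these conditions". I could not call the knockout's antibodies abnormal without measurements showing it.

Either way, I want confirmation from a downstream knockout and from acute complement depletion in wild-types, which avoids developmental differences. The evidence behind this design is limited, and extra IgG might cover up a small contribution, so I will reserve mice for a submaximal challenge.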